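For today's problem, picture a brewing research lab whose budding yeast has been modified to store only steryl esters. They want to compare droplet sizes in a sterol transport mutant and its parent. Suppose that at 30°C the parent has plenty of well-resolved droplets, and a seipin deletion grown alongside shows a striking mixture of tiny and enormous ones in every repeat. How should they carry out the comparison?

You can see a morphology change only when there are enough droplets, large enough to resolve, for the change to show. That becomes a problem in some yeast storing only steryl esters. In BY-derived strains at 30°C, droplets can be sparse and small, and even seipin loss can look mild. There we grow the cells at 37°C to get a pronounced defect, at the cost of altered membrane lipids.

Now look at our brewing strain. Its droplets are plentiful at 30°C, and its seipin control is unmistakably abnormal. The assay already works, so there is no reason to pay that cost.

Grow parent, mutant and control side by side for 24 hours as usual. Stain with 1 µg/mL BODIPY 493/503 and image by super-resolution confocal microscopy. Split touching droplets by watershed, measure those with circularity 0.8–1.0, and check the rejects for clusters. Then compare histograms in 0.05 µm bins, because dwarfs and giants can cancel in an average.

Stay at 30°C, trust a reproducible difference, and read a match as no detectable defect while the control remains clearly abnormal.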